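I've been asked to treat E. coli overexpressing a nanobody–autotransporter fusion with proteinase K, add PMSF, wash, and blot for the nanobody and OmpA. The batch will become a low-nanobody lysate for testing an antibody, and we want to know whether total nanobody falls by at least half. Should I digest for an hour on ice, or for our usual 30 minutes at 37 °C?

Carried-over protease might eat the test antibody, but the PMSF and washing cover that.

I am digesting whole cells, and digestion can spread beyond the surface while a tough control looks untouched. With awkward fusions, OmpA can survive as soluble periplasmic proteins disappear, so internal nanobody gets mistaken for displayed nanobody. That may well happen here.

To mislead me, though, it needs a conclusion about location, and I am drawing none. The whole batch gets lysed, and a molecule destroyed inside counts just as much as one destroyed outside. Chilling would protect a distinction I won't use.

I'll keep the usual 100 µg/ml at 37 °C, load equal cell equivalents, and divide the treated nanobody signal by the mock.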